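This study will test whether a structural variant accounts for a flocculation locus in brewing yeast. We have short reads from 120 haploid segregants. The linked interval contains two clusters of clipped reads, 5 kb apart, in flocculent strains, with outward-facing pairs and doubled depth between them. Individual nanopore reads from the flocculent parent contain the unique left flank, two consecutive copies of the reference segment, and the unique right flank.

We will analyse the variant as a tandem duplication bounded by the two clusters. Separate verification of each site would be needed if the clipped reads might come from unrepresented sequence and have been misplaced on a repeat. Here, single molecules already cover the whole allele between unique anchors and show only a second copy of known sequence.

Segregants will be genotyped from normalised depth and reads crossing the junction between copies. We will then repeat the linkage scan with that genotype as a covariate and report any residual signal. Causation will require a separate functional test.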